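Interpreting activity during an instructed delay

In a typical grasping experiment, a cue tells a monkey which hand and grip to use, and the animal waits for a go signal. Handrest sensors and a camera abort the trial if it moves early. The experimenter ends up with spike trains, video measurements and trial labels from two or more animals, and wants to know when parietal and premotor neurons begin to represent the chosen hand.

Even a 1–2% video threshold admits tiny movements. If these differ by instruction, their motor commands and sensory feedback can produce brief tuning that resembles a cue response or selection signal. Examine behavior first.

1. Extract each hand's continuous luminance and centroid traces. Reference them before the cue, since a later reference can hide early twitches.
2. Separately for each animal, predict the instructed hand from motion in accepted trials, using cross-validated linear discriminant analysis. Cover cue and delay periods, and compare accuracy with shuffled labels.
3. Repeat for other instructions, such as grip.
4. Inspect both hands, since only one may move, and compare movement timing with neural tuning.

Where motion predicts the hand, report tuning as possibly movement-related. Base planning claims on tuning that also appears in animals whose motion is uninformative. Excluding isometric contraction requires electromyography, and without stored traces you must state that small movements remain unexcluded.

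If animals disagree, extract what they share.

1. For each area, fit demixed principal component analysis, which separates activity by task factor, to each animal and to the pooled neurons. Cross-validate the regularization and take enough components to capture most variance, say 30.
2. Concatenate each component's time courses across conditions. Retain pooled components with an absolute correlation of at least 0.6 with some component in every animal, and check nearby cutoffs.
3. Reconstruct each animal's activity as FDX, where X holds its centered firing rates and D and F hold the retained decoder and encoder weights for its neurons. Reassess tuning.
4. Report the discarded components, their variance and which animal drove them.

This filter removes real individual differences and keeps shared artifacts, so the resulting agreement is partly built in. Evidence linking transient tuning to movement is also sparse and correlational, which is why your own animals need testing.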